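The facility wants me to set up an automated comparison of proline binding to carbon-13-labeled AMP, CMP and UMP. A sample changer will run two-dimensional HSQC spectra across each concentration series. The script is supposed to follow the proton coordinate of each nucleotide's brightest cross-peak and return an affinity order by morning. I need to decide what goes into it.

One cross-peak still means one proton. AMP's protons can give opposite rankings with glycine, so I should check for that with proline.

My script will fit every resolved cross-peak independently. Large, saturating shifts that clash will stay separate in the output. With agreement, or only small or near-linear dissenters, it will fit a common Kd and print the spread. That's dependable for cyclodextrins and proteins, but of uncertain accuracy here.

It will then rerank minus each proton, announcing only leads that exceed uncertainty and survive all deletions leaving a well-constrained curve.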